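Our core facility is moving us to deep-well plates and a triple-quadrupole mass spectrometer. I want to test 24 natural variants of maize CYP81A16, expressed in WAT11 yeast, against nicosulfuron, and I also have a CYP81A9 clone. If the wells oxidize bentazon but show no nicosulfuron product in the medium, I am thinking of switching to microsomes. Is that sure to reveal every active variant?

No, it is not sure to reveal every one, but it is the right switch. In this strain, CYP81A16 and CYP81A9 can leave no detectable nicosulfuron product in the medium even though their microsomes hydroxylate it. Reading only the medium could make you discard good variants, and bentazon turnover offers no protection against that. Poor uptake is one possible cause, as are breakdown in the medium and retention of product in cells. Microsomes reveal the activity of those two enzymes, but a weak variant could still fall below detection.

1. Prepare microsomes from induced cultures of each variant, CYP81A9 and an empty-vector strain. Set up no-NADPH reactions as well.
2. In each well, combine 250 µg microsomal protein and 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5.
3. Start the reaction with NADPH at 1 mM. Incubate at 28 °C for 20 minutes, extending to as much as 120 minutes if needed.
4. Stop with 100 µL of acetonitrile:hydrochloric acid (99:1), spin down the precipitate, and inject 5 µL.
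5. In positive mode, follow m/z 411 for nicosulfuron and 427 for the hydroxylated product. Use the CYP81A9 reaction to establish the product's retention time and settings on the new instrument.
6. Accept the assay only if CYP81A9 gives clear product and both negative controls do not. This step matters most, because it makes the variants' blanks interpretable.
7. If you compare rates and an active preparation lacks a carbon monoxide peak at 450 nm, quantify a unique tryptic peptide against an isotope-labeled standard. Remember that this counts inactive protein too.

If you cannot validate the microsomal assay, retest its negatives with 25 µM nicosulfuron in 1 mL of induced culture for 24 hours at 30 °C, comparing supernatants with empty vector. Should both formats fail, check substrate stability and cell extracts before reporting no activity detected under those conditions.

If the controls pass, stay with microsomes and report blank variants as below the detection limit.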